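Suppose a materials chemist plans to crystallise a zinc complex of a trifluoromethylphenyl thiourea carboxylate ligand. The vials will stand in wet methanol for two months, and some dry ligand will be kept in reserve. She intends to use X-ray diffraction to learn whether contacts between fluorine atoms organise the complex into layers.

**1. Why would routine disorder modelling be a poor first response to flat density at the CF₃ site?**

The group might no longer be CF₃. A trifluoromethylphenyl urea carboxylate salt acquires COOH in its place over weeks in aqueous ethanol. Her ligand and solvent differ, but are close enough to make the same change conceivable. Restrained fluorines placed on oxygen density would yield fictitious fluorine contacts.

**2. How can she identify the group?**

She should compare the reserved ligand, the mother liquor and a washed, dissolved crystal by high-resolution mass spectrometry with negative electrospray. A new ligand anion lighter by 23.998 Da marks replacement of CF₃ by COOH. Where liquor and crystal disagree, the crystal governs the model.

**3. What should she refine if the crystal gives the lighter ion?**

She should remove the terminal atoms and look for two difference peaks roughly 123° apart around a planar carbon. If they appear, she should refine oxygens, reassess protonation and charge balance with zinc, and describe the packing of the converted ligand.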